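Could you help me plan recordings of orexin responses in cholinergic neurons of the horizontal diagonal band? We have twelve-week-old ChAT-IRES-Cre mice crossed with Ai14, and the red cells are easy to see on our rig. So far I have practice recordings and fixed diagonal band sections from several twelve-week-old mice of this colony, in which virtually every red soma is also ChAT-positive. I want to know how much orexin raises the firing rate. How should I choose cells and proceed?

Use your existing mice and patch the red cells.

A reporter cross misleads when cells express Cre during development and then keep the label, whatever they become. This matters with Vgat-IRES-Cre, where a cross can mark most basal forebrain cholinergic neurons along with the intended GABAergic ones. For that driver, I would inject about 30 nl of Cre-dependent AAV into adults and record four weeks later.

Your sections, however, already show that red means cholinergic in your colony, in your nucleus and at your recording age. ChAT crosses are usually about as specific as adult virus in this region, with nearly all labeled cells being cholinergic. Surgery would cost you a month without improving identification.

1. Document the staining you have. Within the diagonal band, divide the number of cells that are both red and ChAT-positive by the number of red cells. The working target is at least 95%, which your description meets.
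2. Cut 250 µm coronal slices in cold NMDG solution and let them recover as usual.
3. Look over the fluorescence in every mouse. An occasional animal from a ChAT cross has obvious off-target expression, and you should exclude it before seeing its drug responses.
4. Patch healthy red cells within the area you validated, with biocytin in the pipette.
5. Record baseline firing, apply orexin and wash it out. Subtract each cell's baseline rate from its rate in orexin, keeping track of which mouse it came from.
6. Fix the slices and confirm that the filled cells contain ChAT.

Experience with these crosses varies among labs, so report your own staining fraction with the recordings. Repeat the stain if you change the reporter, nucleus or age, or if you ever move to virus. For the present experiment, you can start now.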